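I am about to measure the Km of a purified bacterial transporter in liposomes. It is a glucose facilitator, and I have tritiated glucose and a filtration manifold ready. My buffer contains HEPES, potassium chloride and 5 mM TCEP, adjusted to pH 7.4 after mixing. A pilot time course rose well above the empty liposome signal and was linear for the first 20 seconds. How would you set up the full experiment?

Keep your buffer and run ordinary saturation kinetics. Millimolar TCEP is a concern for transporters that recognise carboxylate pairs, because its own carboxylates may occupy the substrate site. Yours recognises glucose, an uncharged sugar, so that resemblance is missing.

Choose about eight glucose concentrations, from a tenth of the expected Km to ten times it. Sample in triplicate at 10 seconds, confirming linearity at both extremes. Subtract the empty liposome counts at each concentration S, convert to rates, and fit v = Vmax × S/(Km + S) by nonlinear regression.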